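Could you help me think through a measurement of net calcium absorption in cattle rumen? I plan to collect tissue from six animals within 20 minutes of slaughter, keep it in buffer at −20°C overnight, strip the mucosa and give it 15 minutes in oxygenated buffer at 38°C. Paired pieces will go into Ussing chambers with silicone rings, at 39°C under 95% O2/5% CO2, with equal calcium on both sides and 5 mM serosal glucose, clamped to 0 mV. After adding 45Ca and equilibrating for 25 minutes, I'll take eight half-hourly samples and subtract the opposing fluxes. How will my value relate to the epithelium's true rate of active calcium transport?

Subtracting opposing fluxes works because, with equal calcium and no voltage gradient, passive movement is the same in both directions and cancels. What remains is the active transport of the tissue in the chamber. Equating that with the animal's epithelium assumes that the cells have survived preparation.

A 20-minute collection delay, stripping and about four hours of incubation are unlikely to break that assumption. They are ordinary conditions for rumen epithelium, which generally remains functional for hours when oxygenated and fed. To dominate the result, they would have to cause a marked loss of current or rise in conductance, which fresh tissue should not show.

The night at −20°C is quite different. Without cryoprotectant, ice formation and concentrated solutes rupture membranes, damage mitochondria and disrupt junctions. Calcium absorption needs intact cells, ATP and ion gradients, and 15 minutes in warm buffer cannot restore them. The tough, keratinised sheet may still look sound and mount well. Pairing does not rescue the measurement, because both pieces have lost the active component, which is precisely the part that subtraction is meant to retain. Even the leak cancels only on average: unequal damage between pieces leaves a difference between two large passive fluxes that could be mistaken for absorption or secretion.

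The measured net flux will therefore most likely scatter around zero, with raised unidirectional fluxes, high conductance and almost no short-circuit current. It will not be a fixed fraction of the true rate that could be corrected afterwards. The tissue should instead be carried in oxygenated buffer and mounted on the day of slaughter, with pieces paired by conductance and viability confirmed by an ouabain-sensitive current. With mucosal short-chain fatty acids present, since they support ruminal calcium uptake, the same subtraction will then estimate active transport under those chamber conditions.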